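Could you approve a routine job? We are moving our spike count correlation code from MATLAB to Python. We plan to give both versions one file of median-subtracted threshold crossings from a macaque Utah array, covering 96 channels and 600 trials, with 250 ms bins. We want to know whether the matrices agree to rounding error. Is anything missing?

Correlations among closely packed detectors always make me pause, since interference that reaches several can add the same events to each. In a file like yours, background left by median subtraction may well have raised the values, however good the waveforms. For a claim about neurons, I would want the voltages whitened before thresholding, with the covariance taken from spike-free stretches.

Your question, though, is whether two programs do the same arithmetic. Both receive identical events, so any false crossings enter both calculations equally and cannot make equivalent programs disagree. Use the file as it is, keep the bin edges identical, and compare the matrices entry by entry.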